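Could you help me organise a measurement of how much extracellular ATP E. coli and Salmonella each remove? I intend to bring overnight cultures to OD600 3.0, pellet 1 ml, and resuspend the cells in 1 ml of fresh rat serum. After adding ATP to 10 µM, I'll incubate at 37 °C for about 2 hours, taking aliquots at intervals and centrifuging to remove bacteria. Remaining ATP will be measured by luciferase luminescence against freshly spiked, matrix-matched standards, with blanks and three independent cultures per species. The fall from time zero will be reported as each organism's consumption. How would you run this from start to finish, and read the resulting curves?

Each tube contains 10 nmol of ATP and roughly two to three billion bacteria. Removing it over two hours requires an average rate of only about 0.08 μM per minute, so any competing loss must be well below that. Spontaneous hydrolysis qualifies, since ATP at neutral pH and 37 °C is stable for much longer than this experiment.

Fresh rat serum, however, contains active soluble nucleotidases and phosphatases. As a rough estimate, they give micromolar ATP a half-life of minutes to a few tens of minutes. Even a 20-minute half-life means an initial loss of about 0.35 μM per minute and leaves under 2% after two hours, without any bacteria. These enzymes also stay in the supernatant after centrifugation and keep working. Freshly spiked standards correct for effects on light output, but not for loss during incubation, and they will themselves decay.

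Active complement adds a smaller complication. The cells hold roughly a few nanomoles of ATP, so substantial damage could release a meaningful amount, possibly differing between species.

As planned, both curves will probably fall quickly towards baseline and look alike, largely reflecting serum activity, so the fall cannot be reported as bacterial consumption. Instead, wash the cells and resuspend them at matched density in a defined buffered medium containing magnesium. Add 10 μM ATP, and run cell-free medium with ATP and cells without ATP alongside. Sample at about 0, 5, 15, 30, 60 and 120 minutes, spin cold, and assay or freeze the supernatants immediately. Subtract the cell-free loss rate from the initial rate with cells, allow for released ATP, and normalise to viable counts. This measures removal, whether by uptake or external hydrolysis. If serum is essential, include a serum-only time course, sample within the first minutes and quench immediately. Heat-treated serum is usable only once ATP is shown to persist in it, because 56 °C may leave nucleotidase activity.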